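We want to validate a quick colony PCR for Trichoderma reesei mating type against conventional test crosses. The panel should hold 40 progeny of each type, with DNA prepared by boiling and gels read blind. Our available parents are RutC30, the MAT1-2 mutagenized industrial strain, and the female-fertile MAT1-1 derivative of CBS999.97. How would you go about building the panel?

Start with where the panel comes from: it is whatever remains alive after meiosis involving a heavily altered genome. Offspring that inherit an unbalanced chromosome set or a harmful mutation may never grow, and so a perfectly ordinary locus nearby can appear in unequal numbers.

With your parents the deficit falls on MAT1-2, probably through such deaths. Eighty isolates would contain only about 22. Worse, if you expected half, you might blame a sound PCR for missing the rest.

The true share of MAT1-2 among viable progeny of this cross is around 27%, even with random picking. It is higher among strong secretors, but that enrichment shouldn't enter your calculation. Plan on 183 established isolates for 95% assurance of 40, or 226 to cover a frequency as low as 22%, and pick extra for purification losses. Use about 30 ascospores per water-agar plate, give them at least 48 hours at 30°C, and collect every germling. Type them against fertile testers of both kinds, draw 40 from each group, and judge the PCR by its agreement strain by strain.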